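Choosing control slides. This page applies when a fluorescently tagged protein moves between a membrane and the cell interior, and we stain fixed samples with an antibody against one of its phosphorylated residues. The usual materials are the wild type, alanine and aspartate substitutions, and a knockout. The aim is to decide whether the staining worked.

Judge staining by trapped wild type and, if recognized, the aspartate mimic. Untreated wild type can be blank where it is most abundant, because its phosphorylated form may be a fleeting pool elsewhere.

1. Blot all variants beside dephosphorylated protein, since many antibodies ignore aspartate.
2. Try a specifically recognized mimic as your detection control, because phosphatases cannot remove its epitope.
3. Block recycling to accumulate the suspected pool, then score membrane and interior separately.
4. Give alanine and knockout samples the same block, since their staying blank supports specificity.

Evidence is limited, so verify each antibody.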